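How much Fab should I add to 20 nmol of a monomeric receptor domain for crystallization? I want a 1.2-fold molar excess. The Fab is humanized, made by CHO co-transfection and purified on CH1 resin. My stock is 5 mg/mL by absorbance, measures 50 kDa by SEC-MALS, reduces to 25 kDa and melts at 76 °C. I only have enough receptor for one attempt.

You need 24 nmol, or 240 µL if the stock is all Fab, which your data cannot establish. Some humanized heavy-chain fragments (Fd) escape BiP and are secreted as nonbinding homodimers that pass every check you list.

Before spending the receptor, use non-reduced intact LC-MS to look for the calculated Fd–light, Fd–Fd and light–light masses. If only Fab and Fd dimer appear, measure the calibrated molar Fd:light ratio, R, after reduction, and multiply your volume by (R+1)/2. Better still, remake it with excess light-chain plasmid and recheck mass and binding.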